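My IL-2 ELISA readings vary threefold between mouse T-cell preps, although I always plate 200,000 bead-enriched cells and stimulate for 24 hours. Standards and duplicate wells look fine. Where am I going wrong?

My best bet is that your 200,000 cells contain different numbers of healthy, responsive T cells each time. Good standards and duplicates point to something upstream of the ELISA. I'd consider these causes in order:

1. Purity and viability may vary. Stain every enriched prep for CD3, CD4, CD8, CD44, CD62L and viability, then plate by live T-cell count. Aim for over 90% purity and viability, use negative selection, and keep the time from dissection to plating consistent. Residual antigen-presenting cells also add variable costimulation.

2. The subset mix may differ. CD4 cells generally make more IL-2 than CD8 cells, and memory cells respond faster than naive ones. Match mice for age, sex and housing, and isolate naive CD4 cells if that suits your question.

3. Stimulation may drift between days. If you use antibodies, coat overnight at 4°C with anti-CD3 at about 5 µg/mL and add soluble anti-CD28 at 2 µg/mL. Titrate once to confirm that you're on the plateau, and keep the plate type and antibody and serum lots fixed. With activation beads, resuspend thoroughly and hold the ratio at 1:1.

4. Supernatant handling may differ. Harvest the same volume, spin out the cells and freeze single-use aliquots at minus 80. Dilute samples into the middle of the standard curve.

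The quickest way to separate these is to prepare three mice on one day, splitting one spleen into two independent enrichments. Stain each prep and stimulate them all on one plate. Disagreement between the halves implicates preparation or counting, while differences only between mice suggest biology. If everything agrees, suspect day-to-day conditions. Run saved supernatants on the same ELISA plate to check for assay drift too.

If variation persists, stain for intracellular IL-2 after about six hours of stimulation, with brefeldin A for the last four, to compare responses within subsets. Always run comparison groups together and treat experiment day as a block in the analysis.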